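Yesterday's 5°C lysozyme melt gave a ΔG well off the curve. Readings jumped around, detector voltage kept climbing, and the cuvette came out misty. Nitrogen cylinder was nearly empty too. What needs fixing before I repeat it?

Fix the nitrogen purge. Almost certainly, the failing supply let humid air in and water condensed on the cold cuvette. The mist scatters light, which explains both the climbing detector voltage and the jumping readings. Discard that ΔG.

Fit a full cylinder with enough gas for the whole run, check the tubing for leaks, and set the manufacturer's recommended flow. Purge for 20 to 30 minutes with the holder at room temperature before cooling, and dry any water left in it from yesterday. If this is a CD instrument, purge before lighting the lamp too, since ozone damages the optics.

Cold cuvettes fog within seconds in room air, so wipe the faces with lens tissue just before loading, keep the cell stoppered, and open the lid as briefly as possible. Allow a few minutes after each change for the purge and temperature to recover.

Before using protein, watch a buffer blank at 5°C for 15 to 20 minutes. A steady voltage and clear windows mean you are ready. If the voltage climbs but recovers on warming to 25°C, moisture is still getting in, so check the lid seal and raise the flow. If it stays high when warm and dry, clean the cell and purge longer, then have the lamp checked. If only the concentrated denaturant samples misbehave, look for crystals, as near-saturated urea or guanidine can come out of solution in the cold. Should fogging persist, a clean melt at 10°C is a useful substitute.

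For the repeat, equilibrate the samples at 5°C overnight, because lysozyme equilibrates slowly near its midpoint in the cold, and reread a midpoint sample a few hours later to confirm it has settled. Yesterday's samples can be reused if they were individually prepared, kept sealed and cold, and are still clear. Record the voltage at every point, and check the traces from any other cold runs made near the end of that cylinder.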